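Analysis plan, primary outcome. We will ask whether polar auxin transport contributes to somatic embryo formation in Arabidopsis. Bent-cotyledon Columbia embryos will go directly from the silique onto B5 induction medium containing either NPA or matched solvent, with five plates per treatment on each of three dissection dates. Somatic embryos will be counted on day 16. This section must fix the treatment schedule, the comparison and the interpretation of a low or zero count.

Treatment will begin at dissection, and the counts will be compared in the usual way. That schedule causes trouble with the auxin biosynthesis inhibitor yucasin, on which freshly dissected embryos of this kind all die, leaving a zero that says nothing specific about embryogenesis. Our inhibitor is NPA, which these embryos tolerate from dissection onward. We therefore need neither an inhibitor-free first day nor an additional group with a delayed start.

For each plate, we will divide the number of explants bearing at least one somatic embryo by the number plated. The condition of the explants will be noted during the same inspection, as part of routine scoring. The plate will be the experimental unit, and dissection date will be treated as a block, so that NPA is always compared with solvent within the same batch. We will report the difference between treatments with its confidence interval.

A low or zero count on NPA, against solvent controls that form embryos normally, will be reported as reduced somatic embryo formation under auxin transport inhibition.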